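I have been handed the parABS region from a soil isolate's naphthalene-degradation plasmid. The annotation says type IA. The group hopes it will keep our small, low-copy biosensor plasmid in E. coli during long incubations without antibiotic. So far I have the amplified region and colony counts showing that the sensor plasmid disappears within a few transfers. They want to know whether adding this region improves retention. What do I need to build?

If I simply insert it, ParB could spread from parS and silence replication genes, hiding any benefit. I'll put one symmetric, high-affinity lac operator on each side, leaving the origin, replication genes, marker and sensor outside. Above all, I need lacIq on the backbone, because bound LacI is the barrier and the host makes too little. With operators alone, a working cassette could look useless. I'll omit lac inducers and compare retention of empty and cassette vectors, each with and without lacIq. Evidence for this design is narrow, so those controls matter.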